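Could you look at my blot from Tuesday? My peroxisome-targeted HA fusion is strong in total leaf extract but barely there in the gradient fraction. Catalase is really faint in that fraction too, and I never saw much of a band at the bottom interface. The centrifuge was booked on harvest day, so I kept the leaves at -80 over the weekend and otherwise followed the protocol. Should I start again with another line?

Keep the line. Freezing the leaves is almost certainly the problem, because ice ruptures peroxisomes and their contents end up in the supernatant. The faint catalase and missing interface band show that you recovered few intact organelles, while the strong total signal shows that your fusion is expressed.

If you saved the supernatant from the pelleting spin, blot it for HA and catalase, and expect most of both to be there. For the repeat, I'd do the following:

1. Book the centrifuge first and harvest fresh that morning, ideally at the end of the night, when starch is low. If the slot falls through, leave the plants growing. Cut leaves can wait a few hours in damp paper at 4 °C.
2. Keep everything ice cold and grind briefly and gently, since overgrinding is the next likeliest cause of poor recovery. Resuspend pellets with a soft paintbrush and transfer them with cut tips.
3. Run the gradient straight away with the brake low or off, and dilute the collected band gradually to avoid osmotic shock.
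4. Save the total extract, supernatant, crude pellet and every gradient fraction, noting their volumes. Blot equal proportions of the first three, then equal volumes across the gradient, for both HA and catalase.

If HA and catalase peak together at the bottom interface, you're set. Some of each in the supernatant is normal, as leaf peroxisomes are fragile. If both are still faint, find the step where catalase disappears, then grind more gently if it is soluble or remake the gradient solutions if it bands too high. A crude organelle pellet with a protease protection assay is a useful fallback.

If catalase recovers well but HA stays faint, load more of the fraction for the HA blot, since some HA fusions are imported yet accumulate poorly in peroxisomes. Only if HA still appears solely in the soluble material would I question the construct, starting with whether the tag blocks the targeting signal. Another line would share that fault. Any remaining frozen leaves are still fine for total extracts and antibody tests.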